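Fluorescent cargo can drain from a cell's Golgi on schedule even when the sorting factor AP-1 is missing. Tubules drawn along microtubules provide another exit, and the defect shows once a drug dismantles those tracks. A system living on its reserve route looks healthy, but is unusually vulnerable to losing that reserve.

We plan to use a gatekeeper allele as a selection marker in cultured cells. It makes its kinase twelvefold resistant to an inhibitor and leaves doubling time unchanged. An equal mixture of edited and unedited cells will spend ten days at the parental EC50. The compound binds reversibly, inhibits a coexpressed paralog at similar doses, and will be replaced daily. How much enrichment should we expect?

Unchanged doubling, like punctual export, may conceal a detour. Gatekeeper substitutions can halve kinase activity without slowing growth, apparently through greater reliance on another kinase. The edited enzyme would then correspond to the failed sorting, the paralog to the tubules, and our selecting compound to the drug that removes their tracks. There might be no enrichment, or even depletion, although evidence from a single kinase cannot predict which.

Before selecting, compare phosphorylation of a separate substrate by equal amounts of mutant and normal enzyme, without inhibitor. Plate each line against a selective paralog inhibitor and a paralog-sparing target inhibitor that the mutant enzyme resists, with an unrelated drug as a control. If only the paralog inhibitor hits edited cells harder, suspect compensation and seek a resistant substitution nearer to full activity.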